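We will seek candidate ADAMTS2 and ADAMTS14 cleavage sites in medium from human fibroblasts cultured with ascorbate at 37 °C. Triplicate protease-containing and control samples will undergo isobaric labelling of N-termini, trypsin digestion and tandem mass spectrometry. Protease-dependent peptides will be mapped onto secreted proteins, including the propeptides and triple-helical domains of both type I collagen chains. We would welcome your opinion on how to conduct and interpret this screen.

My first question is whether the collagen will be properly folded, since loose chains expose bonds that a triple helix protects. Ascorbate supports proline hydroxylation, and cells largely retain unfolded procollagen, so I would not expect wholesale misfolding. Soluble collagen is only marginally stable at 37 °C, however, and mass spectrometry can detect cleavage of a small unfolded fraction. That could account for some helical hits, though it would hardly undermine the propeptide sites or other substrates.

Next I wonder whether a changed peptide ratio must mean direct cleavage. Propeptide removal favours collagen deposition, which can shift its abundance in the medium, and the added enzymes could activate other proteases. Both effects could be appreciable with living cells. Incubating aliquots of one cell-free medium and normalising to protein abundance would reduce the ambiguity.

I also think about what the label could miss. The known N-propeptide cleavages in type I collagen expose glutamine, which can cyclise to pyroglutamate and then cannot be labelled at its N-terminus. That could hide the best positive control, so I would search for those forms and confirm processing by immunoblot.

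On balance, I would go ahead with this as a candidate screen. Use serum-free medium with fresh ascorbate, include inactive-enzyme controls, label before trypsin and enrich the blocked N-terminal peptides. Search semi-specifically, allowing for hydroxyproline, modified lysines and trypsin's failure to cut at labelled lysines. Expect the known N-propeptide processing, most clearly with ADAMTS2, on top of some background from the fibroblasts' own enzymes. Rank new sites by reproducible enrichment and confirm them with purified proteins. Keep helical hits as candidates, comparing native, heat-denatured and fibrillar collagen before claiming that the intact helix is cut or that the cleavage occurs in tissue.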